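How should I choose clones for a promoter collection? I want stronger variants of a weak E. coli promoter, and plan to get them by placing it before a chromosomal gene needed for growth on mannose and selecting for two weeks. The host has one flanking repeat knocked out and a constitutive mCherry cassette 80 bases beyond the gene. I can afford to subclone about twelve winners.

Best answer: The tempting filter is to keep fast growers whose mCherry hasn't risen, but that clears candidates on a missing signal. If the signal takes more than the event itself, silence is unreliable. Enzymologists meet this when a working amino-acid-activating domain gives nothing in an isotope exchange assay, probably because the assay also needs the reverse reaction.

Your signal needs a duplication to cross those 80 bases and take in a cassette that is useless on mannose. Knocking out the repeat stops just the most frequent duplications. The remainder can still beat promoter mutations, and your filter would enrich for those that omit mCherry. You might subclone the original promoter twelve times.

Treat bright clones as probably amplified and the rest as unknown. With minimal growth off selection, run qPCR on the selected gene against a distant single-copy locus, using the ancestor as calibrator, and sequence the promoters. Divide the background-corrected fold rise in expression by copy number. Extra copies with a ratio near one indicate amplification alone. Spend your twelve slots on changed promoters with clearly higher ratios, and confirm each by rebuilding it in the ancestor.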